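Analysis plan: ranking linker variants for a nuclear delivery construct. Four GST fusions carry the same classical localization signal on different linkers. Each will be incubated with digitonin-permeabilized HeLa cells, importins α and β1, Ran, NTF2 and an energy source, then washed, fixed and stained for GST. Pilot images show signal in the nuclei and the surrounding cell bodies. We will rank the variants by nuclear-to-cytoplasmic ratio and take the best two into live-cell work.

The usual approach takes ratios from detergent-free reactions, where cargo can cling to cytoplasmic remnants through the washes. Doubling the denominator halves the score, so we could discard an efficient variant merely because it is sticky.

We will therefore collect the ranking data with 0.01% Triton X-100 in every transport mix. This trace dose can suppress adhesion while nuclei still exclude antibodies and accumulate cargo.

Because support is qualitative and limited to one cargo and cell line, each variant will first be imaged identically with no blocker, 1% BSA and Triton. Ranking will proceed once these criteria are met:

- After the full incubation, PARP staining without further permeabilization is negative, while a 0.25% Triton control is positive.
- Nuclei exclude a cargo-sized dextran.
- Import requires receptors and energy, and cargo stays nuclear without export factors.

If nuclei leak, we will lower the Triton or use BSA at the full 10 mg/mL. All variants will then be scored in the cleanest condition that passes, using at least 30 cells each.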